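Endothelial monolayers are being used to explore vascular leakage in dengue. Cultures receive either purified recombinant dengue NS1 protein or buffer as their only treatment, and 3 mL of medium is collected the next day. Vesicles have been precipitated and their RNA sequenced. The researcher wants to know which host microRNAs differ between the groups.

Pellet RNA is the sum of RNA from vesicles, other host carriers and virions. During flavivirus infection, the last term appears in only one group. Removing it means adding RNase A, heating to 56°C to disrupt virions preferentially, and spinning before precipitation.

Here the stimulus is purified NS1, which cannot generate virus particles. The virion term is therefore zero in both groups, and ordinary precipitation was appropriate. Normalise the existing counts and test for differential abundance across replicates as usual, attributing reproducible changes in the preparations to NS1 treatment.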